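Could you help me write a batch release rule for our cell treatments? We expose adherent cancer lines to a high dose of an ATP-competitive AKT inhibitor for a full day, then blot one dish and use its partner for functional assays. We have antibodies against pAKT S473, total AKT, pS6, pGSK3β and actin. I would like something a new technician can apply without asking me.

Give your technician this rule: "Release the batch if pS6 and pGSK3β are below matched vehicle and actin is even. Total AKT may be reduced or unchanged."

The second sentence matters because people naturally treat the total protein as a control that must hold steady. A day with this class of inhibitor can lower AKT itself. Insisting on a steady band could throw away good batches and keep weakly treated ones.

To put numbers on the rule, run about three independent pilots for each combination of drug, line, dose and duration, including replicate vehicle dishes. Express every band as (band/actin in treated cells) divided by (band/actin in vehicle). Choose limits that pass the treated pilots and fail one vehicle compared with another, and fix them before any functional assays.

Let the pilots set the direction for pAKT too. It usually rises, but falls in some settings. Avoid relying on pAKT/total AKT, which climbs whenever the denominator shrinks. Check viability alongside, and investigate loading, degradation or cell death if every band fades.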